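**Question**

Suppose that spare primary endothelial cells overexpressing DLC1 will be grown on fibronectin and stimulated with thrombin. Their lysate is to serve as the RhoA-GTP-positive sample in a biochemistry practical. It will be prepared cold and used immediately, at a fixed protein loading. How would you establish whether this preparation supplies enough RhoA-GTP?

**Model answer**

GTP hydrolysis during storage is no concern, since the lysate is used at once.

A merged measurement can miss a change in one component, just as persistent leaf curling masks reduced yellowing in a plant's overall disease score. Here DLC1 may well block basal Rho activation while sparing total RhoA-GTP, and detecting that would take TIRF imaging of a relocation sensor such as dT-2xrGBD. However, this misleads only when the question concerns the hidden component. The class will use the lysate, so the total is exactly what matters.

Perform a standard rhotekin pull-down at the intended loading, alongside unstimulated lysate, and blot for bound and input RhoA. Accept the preparation if it reproducibly gives a clear band above the unstimulated one.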